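This entry is for choosing a serum dilution when screening dolphins for Brucella antibodies with a livestock blocking ELISA. With INgezim Brucella Compac 2.0 at its 40% cut-off, the livestock dilutions give false positives. Among zoo dolphins considered brucellosis-free, expect roughly one in four to test positive at 1:5 and one in fifteen at 1:10. At 1:20 these reactions disappear, while culture-positive striped dolphins stay positive. Diluting to 1:40 can miss an infected animal.

One possible explanation is that concentrated dolphin serum contains nonspecific or cross-reactive material that hinders binding of the kit's antibody. Another is that some apparently uninfected dolphins carry low levels of true Brucella antibody, although this is less likely in animals with clean histories and no wild contact.

With this kit, test dolphin sera at a final dilution of 1:20, for example 5 µL serum plus 95 µL diluent. Read optical density (OD) at 450 nm, calculate percent inhibition as 100 × [1 − (sample OD / negative control OD)], and keep the 40% cut-off.

This setting separates brucellosis-free zoo dolphins from stranded striped dolphins with culture-confirmed infection, but its sensitivity is only loosely known, so report it as provisional. Use 1:20 also for live wild dolphins, other dolphin species and degraded carcass sera, with some cheap precautions. Record serum quality, keep an aliquot for retesting, and do not rule out early infection on a single negative result.

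For another kit, or for porpoises or seals, check before changing your protocol. Run about 40 known-negative sera and several culture-positive sera in duplicate at your current dilution and at 1:20, taking the negatives from animals with no wild contact, no compatible illness and previous negative serology. Adopt 1:20 if it clears false positives and keeps the true ones.

If neither dilution separates the groups, one way to find a setting is to run both in duplicate at 1:5, 1:10, 1:20 and 1:40. Choose the dilution that detects the most culture-positive animals with no false positives, and test persistent reactors among the negatives by another method.

The manufacturer's dilutions remain right for the livestock they are specified for, and you can keep them wherever they classify your own negative and positive reference sera correctly. Otherwise, screen dolphins with this kit at 1:20 and the 40% cut-off.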